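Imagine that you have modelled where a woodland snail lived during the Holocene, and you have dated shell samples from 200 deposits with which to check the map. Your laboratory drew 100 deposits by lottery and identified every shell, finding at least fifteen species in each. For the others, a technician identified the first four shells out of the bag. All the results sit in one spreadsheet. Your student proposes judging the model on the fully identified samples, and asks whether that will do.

Yes, it will. Recall when discarding short species lists causes surprises. If the rich deposits are concentrated where the model predicts good habitat, keeping only those removes many absences that the model got right. Specificity and overall discrimination can sink while sensitivity rises, simply because you have moved the test.

Now ask what made these lists short. It was a lottery. Every deposit drawn gave a long list, and every other deposit gave at most four species. A lottery knows nothing about habitat, so apart from chance, the retained deposits cover the same conditions as the whole collection. Meanwhile, four shells could easily miss a snail that was there. Your student is removing unreliable absences, and specificity may improve as a result.

So we proceed in the ordinary way. Choose the threshold from living populations, and keep the test shells out of the training data. Take the 100 completed deposits and match each to all the time slices covered by its dating range. Write down how many records contain the snail, how many lack it, and the prevalence, making sure neither group is tiny.

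Next, call the true positives a, the false positives b, the false negatives c and the true negatives d. Divide a by a+c for sensitivity, and d by b+d for specificity. Add those and subtract one for the true skill statistic. Precision is a/(a+b), the Sørensen index is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).

Emphasise sensitivity, Sørensen and F2, because shells can fail to survive however carefully we sort. Then make sure the model is not merely generous, by looking at its modern fit, its fossil AUC and true skill statistic, and what you would score by predicting snails everywhere. Your student can report those results as planned.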